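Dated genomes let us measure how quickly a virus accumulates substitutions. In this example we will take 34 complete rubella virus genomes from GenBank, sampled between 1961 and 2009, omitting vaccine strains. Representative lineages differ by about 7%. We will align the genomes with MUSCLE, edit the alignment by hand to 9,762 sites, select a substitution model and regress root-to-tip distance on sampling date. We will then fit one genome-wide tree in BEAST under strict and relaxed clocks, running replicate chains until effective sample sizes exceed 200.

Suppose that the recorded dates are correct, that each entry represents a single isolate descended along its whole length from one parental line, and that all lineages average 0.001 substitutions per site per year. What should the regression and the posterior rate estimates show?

Your sampling window is the first thing to size up. At 0.001 substitutions per site per year, 9,762 sites accumulate about ten changes a year, so a 2009 genome should lie roughly 470 substitutions, or 0.048 per site, farther from the root than a 1961 genome. Counting noise on such paths is a few tens of substitutions, far too small to hide that trend.

Recombination could distort a single genome-wide tree, because a mosaic forces conflicting sites onto shared branches and alters their lengths. However, that requires genomes with substantial segments from different parents. You have stipulated that each entry is one isolate descended from one line along its whole length, which excludes both natural recombinants and laboratory chimeras.

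Repeated substitutions at the same site could also shorten the deep branches, particularly in a GC-rich genome whose changes concentrate at third codon positions. But 7% divergence is well short of serious saturation, and a model with unequal base frequencies and rate variation among sites should handle the modest correction.

You should therefore see a clear positive regression with a slope near 0.001 substitutions per site per year, and an x-intercept before 1961 that approximates the date of the common ancestor. Treat the regression as a diagnostic, since the tips share branches and are not independent points. Both BEAST analyses should give rates near 0.001, with overlapping 95% credible intervals that will usually contain that value. The relaxed-clock interval will probably be somewhat wider, and its estimated variation among branches should be small if the rate is also steady over time. The analysis should recover the rate as planned.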